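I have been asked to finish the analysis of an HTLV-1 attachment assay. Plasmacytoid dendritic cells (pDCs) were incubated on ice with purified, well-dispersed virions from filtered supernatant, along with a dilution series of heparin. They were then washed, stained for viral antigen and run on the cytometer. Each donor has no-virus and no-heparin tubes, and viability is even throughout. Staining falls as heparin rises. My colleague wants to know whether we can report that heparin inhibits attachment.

The signal in these tubes comes from particles that diffuse to a cell, attach and survive the washes. HTLV-1 uses heparan sulfate to attach, so soluble heparin can occupy sites on the virus and leave less of it bound.

When would I distrust that reasoning? I would hesitate if the virus were presented on intact infected cells or in isolated biofilm, their virus-bearing surface matrix. Embedded virions may be sheltered, and heparin may tether that matrix to pDCs, increasing adhesion and interferon. Our input, however, was purified, dispersed virions. There is no matrix to shelter them and no infected cell to pair with, so ordinary competition is the right reading.

I will subtract each donor's no-virus fluorescence from the other values, then calculate percent inhibition as 100 × (1 − treated signal / untreated signal). I will plot this against log concentration and fit a half-maximal concentration if both plateaus are covered. Then I will report that heparin inhibits attachment of free HTLV-1 virions to pDCs, showing the variation among donors.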